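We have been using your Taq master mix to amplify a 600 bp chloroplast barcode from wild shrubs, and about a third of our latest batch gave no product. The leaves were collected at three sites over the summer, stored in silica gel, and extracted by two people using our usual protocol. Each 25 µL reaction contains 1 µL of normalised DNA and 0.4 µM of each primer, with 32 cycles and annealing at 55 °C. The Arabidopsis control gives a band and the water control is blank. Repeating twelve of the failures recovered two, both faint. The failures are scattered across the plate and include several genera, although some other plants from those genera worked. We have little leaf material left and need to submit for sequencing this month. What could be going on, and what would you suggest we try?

The likeliest cause is polyphenols or polysaccharides carried over from the leaves and inhibiting the PCR. Your controls show that the mix and cycling work, and inhibitor levels can vary widely within a genus.

Take eight failures and run each neat, at 1:10 and at 1:50, with 0.4 µg/µL BSA and 35 cycles. Also run each neat extract mixed with Arabidopsis DNA under your original conditions. If that suppresses the control band, you have inhibition. Apply the best dilution to the rest, and put stubborn extracts through an inhibitor removal column. None of this uses any leaf.

If the spiked reactions work, suspect scarce or degraded DNA, often from slow drying. Check whether failures track site, collection date or extractor, and run some DNA on a gel. Absorbance can overestimate these extracts, so normalising may have left very little template. Try 2 to 3 µL of the original stock, or amplify the barcode as shorter overlapping pieces.

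Primer mismatch is less likely, given that relatives worked, but if intact DNA still fails, try annealing at 50 to 52 °C or another primer pair.

Save the remaining leaf for a last attempt, using a sorbitol prewash and CTAB with 2% PVP. Meanwhile, submit the successful products, and pool and concentrate replicates of any clean but faint ones, which often sequence well.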